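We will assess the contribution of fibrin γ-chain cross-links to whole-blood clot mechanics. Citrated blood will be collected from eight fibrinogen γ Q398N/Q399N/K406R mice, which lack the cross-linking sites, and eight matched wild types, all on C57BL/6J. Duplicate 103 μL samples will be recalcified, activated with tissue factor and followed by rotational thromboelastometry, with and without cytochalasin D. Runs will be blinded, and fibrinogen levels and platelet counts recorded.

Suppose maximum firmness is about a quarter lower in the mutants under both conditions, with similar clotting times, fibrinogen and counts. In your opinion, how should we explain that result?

Maximum firmness reflects how strongly the clot couples cup to pin, so I am reading shear stiffness from fibrin, platelets and trapped red cells. Similar clotting times, fibrinogen and counts argue against weaker activation or less material.

Could the substitutions impair platelet binding, given their proximity to the γ-chain integrin site? That would need the deficit to largely disappear when cytochalasin D suppresses platelet contraction. It persists at the same proportion, which points me to fibrin.

Could they instead change fibre thickness or density? Architecture affects stiffness, but it would have to shift substantially to cost a quarter of the amplitude. These are three conservative changes in a flexible tail, leaving the main polymerisation pockets intact, so I think that unlikely. Microscopy, or comparing genotypes with factor XIIIa inhibited, could test it further.

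If γ cross-links contributed nothing mechanically, I would expect near-equal firmness, especially with the α-chain sites still available.

I would therefore explain the result as loss of covalent γ–γ links between neighbouring fibrin molecules, leaving fibres that deform more easily and a softer clot, independently of platelet contraction. The remaining firmness comes from noncovalent assembly, α-chain cross-links and cells. I would report the quarter as a fall in amplitude, since amplitude is not linear in modulus.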